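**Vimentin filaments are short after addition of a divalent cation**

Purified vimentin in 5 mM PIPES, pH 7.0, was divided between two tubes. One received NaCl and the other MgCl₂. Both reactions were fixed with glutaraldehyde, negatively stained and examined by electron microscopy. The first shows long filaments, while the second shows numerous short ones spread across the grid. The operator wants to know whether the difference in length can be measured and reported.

Yes, measure it from these grids. Negative staining becomes misleading when vimentin is assembled with zinc. That cation can produce very large bundles while leaving only sparse, irregular material on the grid, so those reactions are set up on a slide and viewed unwashed by light microscopy. The cation here is magnesium, which gives short filaments that electron microscopy shows readily. Well-populated grids fit that expectation.

Photograph both samples at the same calibrated magnification, choosing fields by a fixed pattern across several grid squares. Trace each filament whose two ends are visible. Record separately how many run out of the frame, because silently dropping them makes the longer population look too short. If many do, use a lower magnification or stitch adjacent images.

Repeat with independent assembly reactions, holding protein concentration, temperature, incubation time and fixation constant. Report the length distributions together with the salt concentrations and assembly time. Moving to a light microscope would not help with this measurement, since individual filaments are too thin for it to resolve.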